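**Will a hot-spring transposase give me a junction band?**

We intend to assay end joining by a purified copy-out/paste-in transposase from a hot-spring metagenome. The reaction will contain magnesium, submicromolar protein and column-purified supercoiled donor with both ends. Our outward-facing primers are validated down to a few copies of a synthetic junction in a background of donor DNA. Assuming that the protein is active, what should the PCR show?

**Best answer**

The usual fear is that PCR will miss a rare product, but your validation takes care of that.

What remains is that the whole test rests on one DNA topology. A protein's taste in substrate can change from one step of its reaction to the next, so a standard choice may suppress the step you want while suiting the others. Your standard choice is the supercoiled donor. Should it impede joining, even perfect primers will have little to amplify, and you would score an active enzyme as negative.

I cannot predict which way yours will go. Supercoiling helps several transposases pair their ends. ISCth4, however, which uses the same pathway as yours, makes detectable Figure-eight junctions only on linearized donor, despite preferring supercoiled targets for integration. That is a single example with no proven mechanism, but it is cheap to check.

Split your donor, and cut half at a unique backbone site clear of the ends and flanks before adding enzyme. Treat that half as the main condition and the uncut half as the comparison, with equal DNA and no-protein controls. Digest the uncut half after stopping the reaction. A band confined to the precut reaction would point to an ISCth4-like preference.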